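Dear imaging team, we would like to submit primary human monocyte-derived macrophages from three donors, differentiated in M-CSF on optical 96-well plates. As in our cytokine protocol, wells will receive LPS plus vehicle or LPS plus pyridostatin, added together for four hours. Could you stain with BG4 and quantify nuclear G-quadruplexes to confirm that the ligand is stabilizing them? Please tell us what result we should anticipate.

Thank you for the details. One aspect makes a forecast difficult: every well is being strongly activated while the drug acts, and we would see only the final state. Structures that arise briefly during cellular activity can become scarcer when that activity changes. A drug may thus hold them in place early on, yet leave no surplus by the time the cells are fixed.

In immortalized mouse macrophages, pyridostatin alone raises nuclear BG4, but LPS delivered with it or before it can erase that rise. Cytokine induction is still suppressed by co-treatment. It has been proposed that transcription stalls and the supply of single-stranded DNA dries up, but the cause remains open. The evidence is confined to one line, so for your human cells this is only a suspicion. If it holds, your groups will look alike, and we could not tell an inactive ligand from a concealed response.

Please send a pilot with four conditions per donor: vehicle, pyridostatin alone, LPS alone and both together. Choose the dose by checking viability with LPS present, since the mouse cells' limit of 25 µM may not transfer, and use that dose for four hours in both imaging and cytokine work. We will use the LPS pair to see whether the increase disappears in your cells. Your primary test of stabilization will be mean nuclear BG4 with ligand alone divided by that with vehicle, which should exceed one for each donor if the compound is working.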